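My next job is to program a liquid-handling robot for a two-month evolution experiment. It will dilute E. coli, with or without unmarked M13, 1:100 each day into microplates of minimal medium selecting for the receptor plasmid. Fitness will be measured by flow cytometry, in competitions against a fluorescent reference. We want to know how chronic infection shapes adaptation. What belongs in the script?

A bare dilution loop would leave these wells with no supply of fresh hosts. Under that regime M13 can drop out of most populations, even with the plasmid under selection. The cytometer wouldn't alert me, since it only counts competitors, and bacteria become fitter without any phage.

I need a source well holding overnight uninfected ancestor, diluted 1:100 and replaced daily. Each destination gets 196 µl of medium, 2 µl from that source and 2 µl of yesterday's culture. That supplies about 1% fresh hosts, which maintains M13. It also introduces gene flow and horizontal transmission, so the uninfected wells must get identical additions.

The script should also pause weekly so I can freeze the plate and collect filtrates from every population. I'll put 2 µl of each on a 0.7% LB agar overlay seeded with 200 µl of uninfected ancestor, then run phage PCR wherever nothing shows.

I'll build in both steps from day one, and attach a phage result to every fitness value.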